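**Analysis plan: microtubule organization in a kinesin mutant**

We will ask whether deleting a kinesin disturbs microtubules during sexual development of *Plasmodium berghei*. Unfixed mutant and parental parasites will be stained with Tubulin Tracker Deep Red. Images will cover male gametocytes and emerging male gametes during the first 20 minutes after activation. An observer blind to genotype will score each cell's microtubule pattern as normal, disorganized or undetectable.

These images arise when dye enters a cell and binds its microtubules, so signal depends on access. Access becomes a problem in mature 24-hour ookinetes, which can stay dark unless briefly permeabilized with lysophosphatidylcholine, although labs differ and ookinete work should begin with a treated and untreated comparison.

Our samples contain only activating males and male gametes, which label clearly while intact. We will therefore stain directly, without permeabilization, image both lines at identical settings, and compare the proportions in each scoring category across independent preparations.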